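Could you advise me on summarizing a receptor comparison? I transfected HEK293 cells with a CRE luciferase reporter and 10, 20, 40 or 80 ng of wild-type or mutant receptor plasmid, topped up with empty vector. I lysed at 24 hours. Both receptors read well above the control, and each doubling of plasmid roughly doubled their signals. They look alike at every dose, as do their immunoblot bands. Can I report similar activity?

Yes, use the data you have. A next-day reading can mislead when overexpression pushes both receptors to the response ceiling, where the weaker one catches up. Your signals keep rising in proportion to plasmid, so you are below that ceiling and have no need for an earlier harvest. Divide each signal by the empty-vector signal, then calculate mutant over wild-type induction at each dose, with confidence intervals from independent transfections. Show the blot alongside, and report similar activity on this reporter in these cells at 24 hours.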